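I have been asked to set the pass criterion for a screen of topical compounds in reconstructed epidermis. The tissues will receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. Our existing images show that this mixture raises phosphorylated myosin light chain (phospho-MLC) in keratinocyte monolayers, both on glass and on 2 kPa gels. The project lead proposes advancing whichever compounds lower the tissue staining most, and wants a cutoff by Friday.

Our images come from cells anchored to matrix, whereas upper epidermal cells rely on junctions that inflammation weakens. That may explain why these cytokines can lower phospho-MLC in tissue while raising it in monolayers, even soft-gel ones. The proposed cutoff could therefore reward compounds that deepen the defect.

Evidence for this reversal is narrow, so I will first measure background-subtracted treated/control ratios in independent tissue cultures. I will then define passing as recovery toward untreated intensity and continuous cell outlines. I cannot substitute nuclear YAP, since it rises in both models.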